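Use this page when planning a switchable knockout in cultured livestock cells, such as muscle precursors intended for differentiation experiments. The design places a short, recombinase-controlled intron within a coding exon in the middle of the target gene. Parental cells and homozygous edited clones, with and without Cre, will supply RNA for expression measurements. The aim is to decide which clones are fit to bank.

An expression assay far from the insertion cannot qualify a clone alone. The inserted intron's donor can join the next native exon, deleting the intervening part of the host exon from the message. An affected allele can lose this segment from a modest share of transcripts before Cre and from effectively all afterwards. Such introns have behaved differently in different laboratories, so examine every new allele.

1. **Count the bases from the insertion to the exon's end.** Choose a number not divisible by three, and check that deleting them brings an early stop. Do this even if prediction software raises no warning. An in-frame loss might leave active protein, whereas a frameshift is expected to spoil the product without preventing the splice.
2. **Measure the junction between that segment and the next exon by qPCR.** This is the key measurement, because shortened messages lack the junction. Run a distant assay and a stable reference gene on the same cDNA.
3. **Convert both assays to percent of parental expression.** Take target Ct minus reference Ct, subtract the same difference for parental cells to obtain ΔΔCt, and compute 100 × 2^(−ΔΔCt). A distant value above the local one suggests that incomplete messages are being counted.
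4. **Identify the transcripts.** In all three cell populations, amplify from the exon before the host to two or more exons after it, and sequence minor bands as well as major ones. Skipping shortens a product by the count from step 1, and retention lengthens it by the cassette or its remnant. One sample can contain both.
5. **Test for protein after Cre where reagents allow.** Reduced RNA does not establish its absence.
6. **Decide what to bank.** Accept clones with normal splicing and parental junction levels before Cre, and only retention afterwards. Skipping before Cre calls for both parental and Cre-negative controls, or a new site. For in-frame skipping after Cre, redesign at a frameshifting position.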